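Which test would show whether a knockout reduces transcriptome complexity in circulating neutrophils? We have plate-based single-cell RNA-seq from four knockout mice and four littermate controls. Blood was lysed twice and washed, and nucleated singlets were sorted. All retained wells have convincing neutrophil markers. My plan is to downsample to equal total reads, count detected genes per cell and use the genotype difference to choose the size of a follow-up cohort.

That calculation could mistake uneven red-cell carryover for a genotype effect and size your next cohort around it. Red cells can enter wells alongside nucleated cells despite lysis, leaving globin in something like four wells out of ten. At equal total depth, a globin-rich well has fewer reads available for detecting neutrophil genes.

Before estimating the effect, compute each well's globin fraction and its average log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Inspect the histograms, and place tier boundaries in the gaps between peaks. Use the score directly if it forms no separate peaks. Keep neutrophils with adequate non-globin depth.

Now fit detected genes against genotype and categorical tier, with a random effect for mouse. Cross-tabulate tier with genotype, mouse and plate, since a model cannot separate factors that coincide completely. Both the carryover rate and the value of correction are poorly established, so repeat the estimate in globin-free wells. If the estimates agree, base your power calculation on the adjusted difference and the variation between mice.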